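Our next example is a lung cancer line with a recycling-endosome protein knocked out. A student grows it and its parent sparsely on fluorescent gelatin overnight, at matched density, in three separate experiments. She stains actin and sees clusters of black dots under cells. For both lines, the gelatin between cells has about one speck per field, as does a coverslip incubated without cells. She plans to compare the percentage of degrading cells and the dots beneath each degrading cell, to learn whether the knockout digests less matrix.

Gelatin records protease activity wherever it occurs, whether or not a cell is sitting on top. When cells release active protease, on vesicles for instance, spots can appear out in the open, and their number can change much more than the number underneath. In that situation you would count them separately, divide by cell-free area, and track cells on the same gelatin to see whether movement explains them.

Now look at what she has. The spaces between her cells carry the same occasional speck as gelatin that never met a cell, and this holds for both lines. Those specks are background. There is no detectable distant degradation for her measurement to miss, and no excess of spots for a tracking experiment to explain.

So her plan is right. She should make filled actin masks and count the underlying dots blind. She then takes 100 times the cells with dots over all cells, and divides the underlying dots by the number of degrading cells. Comparing those two values across her three experiments answers her question.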